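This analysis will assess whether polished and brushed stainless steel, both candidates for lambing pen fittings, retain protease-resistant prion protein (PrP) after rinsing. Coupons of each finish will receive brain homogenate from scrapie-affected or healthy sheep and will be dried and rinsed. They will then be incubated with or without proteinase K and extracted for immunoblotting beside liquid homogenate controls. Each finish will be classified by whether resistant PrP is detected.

A finish will score positive when PrP survives digestion on scrapie coupons but disappears from matched healthy-sheep coupons. No 6–8 kDa downshift will be required, because resistant PrP digested on steel can simply weaken in place and would then be missed. Valid runs must show clear undigested signal on both coupon types, clearance of healthy homogenate and a shifted core in scrapie homogenate. Signal remaining on healthy coupons will prompt enzyme titration and repetition. Because unshifted survival is documented only for mouse-adapted material, we will record band positions for each finish.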